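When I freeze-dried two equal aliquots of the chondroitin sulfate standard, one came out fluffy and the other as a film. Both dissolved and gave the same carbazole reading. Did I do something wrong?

No, nothing suggests you did anything wrong. Both aliquots dissolved and gave the same carbazole reading, so you recovered the same amount of uronic acid, and you can use either as your standard. Ordinary freeze-drying shouldn't change the chain length or sulfation.

The appearance mostly reflects how each aliquot froze and whether it stayed frozen. A fluffy cake forms when the ice sublimes and leaves an open network behind. A film usually means the sample softened or briefly thawed, perhaps on the way to the dryer or in a warmer position, or that it froze as a thin layer on the wall. With small amounts of material, it takes very little to tip it either way.

If you'd like them to match next time, use the same tubes and volumes, freeze them thoroughly on dry ice or in liquid nitrogen, and carry them to the dryer on dry ice. Have the condenser cold before loading, and release the vacuum gently at the end, since fluffy material can blow out of the tube.

A film is easy to miss when reconstituting, so rinse the water down the walls, leave it for 10 to 15 minutes, then vortex and spin briefly. The two solutions you already have can go into working aliquots at -20 °C.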